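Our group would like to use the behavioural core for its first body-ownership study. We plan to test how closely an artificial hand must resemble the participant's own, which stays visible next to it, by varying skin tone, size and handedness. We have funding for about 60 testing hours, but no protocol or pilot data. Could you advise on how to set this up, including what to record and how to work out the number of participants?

I'd run a within-participant study, changing one feature at a time. With the real hand visible, this is the supernumerary hand illusion, so start from its standard protocol. Spend eight hours piloting, first confirming that a matched hand works better with synchronous than asynchronous brushing.

Use five models: matched, different skin tone, smaller, larger and opposite-handed. Place each about 12 cm medial to the real right hand, with both wrists draped. Brush for 90 seconds, once synchronously and once asynchronously, in counterbalanced order with a minute's break between blocks. Ten blocks fit within an hour. Casting the models in one material keeps realism comparable.

After each block, collect private seven-point ratings of ownership, owning both hands, touch on both hands and two control statements. Avoid "two right hands", which people could reject for a left model on wording alone. Make the synchronous minus asynchronous ownership score primary, and score touch separately. An opposite-handed model can lower ownership while touch is still felt on both hands, so pooling them can hide the handedness effect. Touch may drop a little too, so check it as a secondary outcome. Record hand dimensions, measured skin colour and perceived similarity too, so that you can quantify each mismatch. Skin conductance to threat adds a physiological measure, but habituates quickly, so reserve it for a follow-up.

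Base numbers on the smallest ownership effect worth detecting, since small pilots estimate effects poorly. For 80% power, a standardised paired difference of 0.5 needs 34 people, or about 48 after correcting for four comparisons with the matched hand. I'd book 50. If you need an actual resemblance threshold, test five levels of one feature instead.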